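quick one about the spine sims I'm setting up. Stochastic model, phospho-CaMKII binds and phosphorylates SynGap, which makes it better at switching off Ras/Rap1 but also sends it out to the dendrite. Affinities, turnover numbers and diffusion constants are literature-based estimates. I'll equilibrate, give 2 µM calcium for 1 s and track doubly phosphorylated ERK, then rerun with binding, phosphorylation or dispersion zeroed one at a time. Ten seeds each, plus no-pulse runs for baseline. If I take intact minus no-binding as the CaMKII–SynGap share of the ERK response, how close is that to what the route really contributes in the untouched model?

Let's trace the signal. Calcium activates CaMKII, which binds SynGap and phosphorylates it. That SynGap either stays and switches off Ras/Rap1 faster, or leaves and relieves inhibition in the spine. Zeroing binding removes both branches while leaving basal SynGap activity and the other inputs to ERK, which is the comparison we want.

Could overly tight binding park SynGap on CaMKII and exaggerate the dependence? That would require a substantial fraction to remain in a complex with reduced activity, whereas catalytic turnover should keep releasing it. More importantly, any such sequestration belongs to your untouched model. It could affect biological realism, but the subtraction would still report it correctly.

We also free the CaMKII that would have been bound, which could alter its dephosphorylation or its competition for calmodulin. That matters only if SynGap holds a sizeable share of the active kinase, which is unlikely with CaMKII as abundant as it usually is. The complex counts in your intact runs will show this directly.

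So intact minus no-binding should be close to the route's net contribution for this pulse, provided we equilibrate each variant and subtract its own no-pulse baseline. A positive difference means that removing SynGap's brake wins, while a negative one means that its enhanced activity wins. A small value could reflect two larger effects cancelling, which your other runs will reveal. We shouldn't expect the separate knockout differences to add up, because the steps are sequential and the cascade is nonlinear.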